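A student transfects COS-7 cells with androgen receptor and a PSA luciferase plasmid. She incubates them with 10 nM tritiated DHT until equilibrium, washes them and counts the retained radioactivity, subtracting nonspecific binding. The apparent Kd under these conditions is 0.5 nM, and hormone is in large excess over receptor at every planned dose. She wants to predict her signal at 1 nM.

**When does affinity mispredict an androgen signal?** It can fail when the signal requires transcription. A PSA reporter may respond strongly at 10 nM yet barely at 1 nM, where tandem elements work well. Labs disagree, so check any reporter by titration.

**Does that concern apply here?** No. She counts bound hormone, so the promoter plays no part in her readout.

**What should she expect?** Ordinary occupancy, c/(Kd + c), gives 0.67 at 1 nM and 0.95 at 10 nM. She should retain about 70% of her specific counts.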